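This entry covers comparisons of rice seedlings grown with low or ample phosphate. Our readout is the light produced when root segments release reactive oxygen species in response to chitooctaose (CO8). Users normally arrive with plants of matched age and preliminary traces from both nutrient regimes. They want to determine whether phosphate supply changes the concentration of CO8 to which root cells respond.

Protect CO8 throughout the measurement. Root chitinases convert it into poorer elicitors, so an ordinary dose curve mixes perception with destruction, and nutrition could affect either. The half-life on Medicago roots can be around ten minutes. Do not assume the same rate, or the same benefit from inhibition, in rice.

1. Collect bathing liquid at intervals from both groups, with and without the chitinase inhibitor acetazolamide. Analyze it by MALDI-TOF using 2,5-dihydroxybenzoic acid, including the stock to identify fragments already present. Skip inhibition if CO8 barely declines.
2. Float 5 mm segments in 200 µL water per well overnight so that the cutting response subsides. Keep tissue amounts equal, since they affect breakdown.
3. Change to fully dissolved 1 mM acetazolamide for 30 minutes to inhibit existing enzyme. Prepare a parallel solvent series, aiming for 0.1% DMSO in every well.
4. Change to 200 µL of CO8, 10 µg/mL horseradish peroxidase and 0.5 mM L-012, **with fresh 1 mM acetazolamide for all pretreated wells**. This is the critical step. Tissue can hold and release chitinase after a rinse or pretreatment.
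5. Measure straight away for about 40 minutes to capture both the early rise and the decline.
6. Use approximately 0.1 nM to 10 µM CO8 in every series, adjusting to define both plateaus. Subtract matching elicitor-free wells, because backgrounds may differ.
7. Fit response = bottom + (top − bottom)/(1 + (EC50/dose)^h). Give each series its own top so that a larger burst is not mistaken for greater sensitivity.
8. Match pH and test acetazolamide against flg22 responses and root-free peroxide luminescence. It also blocks carbonic anhydrases, and changes in these controls warn of effects beyond CO8 preservation.
9. List both EC50 values for each nutrient regime. Use the inhibited values to discuss cellular sensitivity, labeling them apparent because some cleavage continues. The uninhibited values describe the natural response, including breakdown.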